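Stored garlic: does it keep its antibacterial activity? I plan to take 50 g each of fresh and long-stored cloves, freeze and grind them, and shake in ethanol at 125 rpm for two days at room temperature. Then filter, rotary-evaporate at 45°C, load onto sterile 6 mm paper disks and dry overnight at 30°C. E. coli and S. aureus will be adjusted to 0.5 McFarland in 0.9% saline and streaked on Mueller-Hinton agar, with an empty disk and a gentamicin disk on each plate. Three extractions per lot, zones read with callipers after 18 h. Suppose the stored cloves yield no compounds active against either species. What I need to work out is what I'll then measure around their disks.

I picture a bacterium moving from saline onto Mueller-Hinton agar, right beside a stored-garlic disk. A short wait in saline has done it little harm, and now it has food and warmth. Within minutes the disk wets and anything soluble begins to diffuse out. For a clear zone to form, something must reach that cell at an inhibitory concentration and hold it back during the next few hours, while the lawn establishes itself.

Could that be ethanol? The empty disk has never met solvent, so it wouldn't reveal carryover. But the extract has been rotary-evaporated at 45°C, and the small amount on thin paper has then dried overnight at 30°C. My cell needs several percent ethanol around it to stop growing. Even a narrow zone involves roughly 0.2 mL of agar, so the disk would have to supply roughly 10 μL of ethanol, a large share of everything it could hold when wet. A sticky residue might retain traces, but nowhere near that much. An ethanol-loaded disk dried alongside would document this, and I'd expect it to be blank.

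The cell might also meet extracted sugars and salts. Could they stop it osmotically? A few milligrams would give a brief concentrated patch under the disk, then dilute into the agar. E. coli can adjust to that, and S. aureus is especially tolerant. At most I'd expect a short lag, with no clearing left at 18 h.

So, if the stored cloves yield nothing active, I'll see both species growing right up to the edges of their disks, just as with the empty disk. The callipers will read 6 mm, the disk itself, which I'll record as no inhibition, or 0 mm beyond the edge. Gentamicin should give clear zones with susceptible strains, confirming that the plates could show inhibition.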